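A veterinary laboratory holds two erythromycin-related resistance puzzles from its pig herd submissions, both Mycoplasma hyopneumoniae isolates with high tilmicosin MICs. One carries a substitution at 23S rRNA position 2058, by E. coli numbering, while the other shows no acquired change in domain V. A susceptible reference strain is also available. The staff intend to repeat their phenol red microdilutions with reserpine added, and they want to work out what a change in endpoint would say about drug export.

A color MIC records the lowest drug concentration at which cells have made too little acid to turn the indicator by reading time. Anything that slows growth can therefore move it.

1. Suppose, as a simplification, that N₀ cells grow at rate g and each makes acid at rate q. By time t, the acid produced is A = qN₀(exp(gt) − 1)/g. With q, inoculum and time fixed, a well turns only if g exceeds some threshold.

2. Write g = g₀ × f × h. Here g₀ is the untreated rate, f is the fraction permitted by the intracellular macrolide, and h is the fraction permitted by reserpine itself.

3. Blocking export raises intracellular macrolide and lowers f. Direct inhibition lowers h. Either brings g below the threshold at a smaller antibiotic dose, so R = MIC without reserpine / MIC with reserpine points to efflux only when h is close to 1.

4. The 20 µg/mL used in other mycoplasmas breaks this condition, because it inhibits M. hyopneumoniae. The resulting error in R is of unknown size. Begin instead at 5 µg/mL, which can leave growth intact while still giving R in the hundreds.

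5. Without antibiotic, f equals 1, so h can be checked alone. This matters because tolerance is known for very few strains. Incubate about 10⁶ CFU/mL with 0, 5, 10 and 20 µg/mL reserpine in matched solvent. Keep the highest concentration that turns with the control, at roughly 48 hours, testing lower if none does.

6. Color is indirect, so confirm overlapping growth curves for all three strains by plating on drug-free agar every 24 hours for 96 hours.

7. Measure R at that concentration, with reserpine-only and solvent-only controls. A reproducible R of at least 4 supports efflux without naming a pump. The 2058 mutant may stay highly resistant because its ribosomes still bind the drug poorly. An R of 1 cannot exclude efflux, since blockade may be partial.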